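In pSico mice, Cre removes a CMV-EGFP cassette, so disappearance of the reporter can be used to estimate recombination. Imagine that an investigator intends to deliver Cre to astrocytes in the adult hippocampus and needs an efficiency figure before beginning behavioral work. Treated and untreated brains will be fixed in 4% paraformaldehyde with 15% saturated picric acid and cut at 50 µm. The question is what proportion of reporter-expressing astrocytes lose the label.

The usual approach is to stain routinely and count every EGFP-negative astrocyte as recombined, trusting nearby bright neurons to show that the stain worked. Its flaw is that astrocytes in these sections stain weakly even without Cre. Cells that retain the reporter can be counted as successes, inflating the efficiency. Heating the sections makes astrocyte staining much stronger and consistent, and so supplies a baseline from which loss can be measured. Whether heat uncovers epitopes or helps antibody penetrate remains unsettled.

Process Cre-treated, untreated and transgene-negative tissue together.

1. Block free-floating sections at 4°C for 12 hours, using 10% heat-inactivated horse serum and 0.4% Triton X-100 in 0.1 M phosphate buffer.
2. Heat all three groups to 80°C for 15 minutes in 0.1 M Tris, pH 8.0, supplemented with 50 mM glycine. The estimate depends chiefly on this step.
3. Add rabbit anti-EGFP (Synaptic Systems) and anti-GFAP from a different species, both at 1:1,000 in blocking buffer, and leave for 12 hours at 4°C.
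4. Wash, leave overnight at 4°C in fluorescent secondaries at 1:1,000, then wash and mount.
5. Image matching regions under identical settings. Set the positivity threshold above the transgene-negative signal, which includes any heat-induced background and GFAP crossover.
6. Determine the fraction of GFAP-positive cells above threshold in untreated animals, U, and in treated animals, T.

Provided that enough time has passed for existing EGFP to clear, the estimated efficiency is 1 − T/U. For example, if U were 0.80 and T were 0.20, the estimate would be 75%. Dividing by U avoids crediting Cre with cells that would have been unlabeled anyway. Use this figure, obtained entirely from heated sections, to decide whether the behavioral work should proceed.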